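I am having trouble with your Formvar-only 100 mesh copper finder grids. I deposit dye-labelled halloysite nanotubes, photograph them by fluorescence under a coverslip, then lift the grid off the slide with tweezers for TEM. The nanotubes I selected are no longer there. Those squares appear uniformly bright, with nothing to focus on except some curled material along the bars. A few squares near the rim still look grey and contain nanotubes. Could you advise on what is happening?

The Formvar has almost certainly torn. Uniformly bright squares are open holes, the curled material is the remaining film, and the grey squares are intact. Your nanotubes left with their support.

The likely causes, in order, are:

1. The film tears during recovery. Surface tension pulls it against the glass as you remove the coverslip or grid. Support the coverslip on spacers about 0.1 mm thick, with the grid film side up. Afterwards, add water at the edge until the coverslip floats, remove it without sliding, and lift the grid by its rim from the drop.

2. The film breaks during mounting or viewing. Plain Formvar is fragile across 100 mesh openings, so coverslip or objective pressure can split it. Spacers help, as does changing to 200 mesh Formvar/carbon finder grids.

3. The film splits in the electron beam. Without carbon, it charges and heats easily. This is less likely if the squares are already empty at first sight. Start at low magnification with the beam well spread, and use carbon-coated film.

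To identify the step, take a spare grid through your procedure, inspecting it by reflected light or phase contrast straight from the box, once mounted, and after recovery. Intact film has a faint sheen, and tears show as curled edges. If it survives all three checks, suspect the beam. If unused grids are already torn, send us photographs and the lot number.

For your next attempt, I would use 200 mesh Formvar/carbon and omit the coverslip. Let the nanotubes settle for a few minutes, blot, rinse with water and dry completely. Rest the grid film side up over a hole in a spacer so that only its rim is supported, and photograph it with an air objective, ideally one corrected for use without a coverslip. If your dye needs liquid, use the spacer mount above.

Record several well-separated squares so that one tear cannot cost you the experiment.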